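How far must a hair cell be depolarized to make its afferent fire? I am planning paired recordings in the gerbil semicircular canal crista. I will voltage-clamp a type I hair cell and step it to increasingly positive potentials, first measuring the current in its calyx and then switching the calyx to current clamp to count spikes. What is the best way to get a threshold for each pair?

First establish that the hair cell pipette is still sealed, before and after every threshold series. In some pairs from young mouse crista, stepping a pipette that has lost its seal still evokes graded, time-locked calyx currents resembling nonquantal transmission. If that happens in gerbil too, you could measure a threshold for an artifact, however convincing the afferent looks.

Turn off leak subtraction and whole-cell cancellation. Apply ±10 mV steps around −100 mV, then run from −130 to 0 mV in 10 mV increments. You need a seal above 100 MΩ, membrane capacity transients and nonlinear voltage-gated currents. Waive the last requirement if the cell contains 4-AP, which removes most of those currents. A completely failed electrode reads about 10 MΩ, lacks the transients and gives a straight current–voltage line through the origin. Do this with any internal solution, since leaving out K+ has not been shown to prevent the false response.

Then take the smallest depolarization that reliably evokes spikes, using only series for which the hair cell passed at both ends.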